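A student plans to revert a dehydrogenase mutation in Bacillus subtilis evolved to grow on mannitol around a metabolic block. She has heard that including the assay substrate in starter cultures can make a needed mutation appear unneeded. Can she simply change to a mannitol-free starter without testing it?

1. She should compare both starters first. Why? The swap is her best bet, but it is established for serA in one glycerol-evolved E. coli Δeno background.
2. How should she compare them? She splits parent and revertant colonies between supplemented starters containing mannitol or a substitute feeding the same side of the block, then plates counted, washed cells on mannitol-only and permissive agar.
3. What decides it? If early revertant colonies disappear, with viability and parental growth intact, she switches, still sequencing the whole restored gene from any revertant growing on mannitol.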